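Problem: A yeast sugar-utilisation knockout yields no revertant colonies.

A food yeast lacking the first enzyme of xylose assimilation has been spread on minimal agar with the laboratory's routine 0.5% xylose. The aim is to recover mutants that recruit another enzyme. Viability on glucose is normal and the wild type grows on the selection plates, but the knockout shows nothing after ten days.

Possible cause: There may be too little xylose for a substitute enzyme. Routine recipes suit the native pathway, while a borrowed activity can require several times more substrate. Adding cells will not help if the mutants cannot grow.

Remedy: Repeat with 0.5%, 1%, 2.5% and higher xylose, stopping at the wild type's tolerance limit. Hold the washed inoculum and incubation time constant. Do this before enlarging the screen. Success is not assured, since a suitable enzyme may be absent, so record any continued failure as applying only to those concentrations.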